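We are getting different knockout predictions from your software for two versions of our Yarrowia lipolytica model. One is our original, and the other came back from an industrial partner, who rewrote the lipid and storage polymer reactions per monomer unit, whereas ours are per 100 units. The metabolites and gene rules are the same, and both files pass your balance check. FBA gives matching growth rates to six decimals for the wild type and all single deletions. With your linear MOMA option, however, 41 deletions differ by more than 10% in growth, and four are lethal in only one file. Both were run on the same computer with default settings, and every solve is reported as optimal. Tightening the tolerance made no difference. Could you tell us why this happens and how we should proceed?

The rescaling is almost certainly responsible. Linear MOMA minimizes the sum of absolute flux changes from the wild type. A reaction written per monomer carries 100 times the numerical flux of its per-100 equivalent, so the same physical change costs 100 times more. Your partner's version therefore favours preserving lipid and storage fluxes, which can shift growth either way. Quadratic MOMA and parsimonious FBA fluxes also depend on scaling. FBA growth is unaffected, and tighter tolerances cannot remove the difference.

To confirm it, calculate one wild-type reference with parsimonious FBA and use it for both files, multiplying the rewritten reactions' fluxes by 100 for your partner's version. This matters because separately calculated references can differ despite identical growth. Then weight those reactions by 0.01 in the partner's MOMA objective, or convert them back to your units if you cannot set weights. The minimum distances should now match.

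If the distances match but growth still differs, linear MOMA has several equally good solutions. Fix the distance at its optimum, then minimize and maximize growth and report that range. If the distances differ, check that the bounds were rescaled too.

For future work, share one convention and reference, but since any convention is arbitrary, minimize changes in metabolite turnover instead (Minimization of Metabolites Balance, MiMBl). Split reversible reactions into nonnegative fluxes, and calculate each internal metabolite's turnover as coefficient times flux, summed over its producing reactions, so the factor of 100 cancels. Minimize the summed absolute differences from wild-type turnovers under the usual knockout constraints, checking that simultaneous forward and backward flux isn't faking turnover. Both files should give the same distance and growth range.

Agreement doesn't guarantee accuracy, so test against known mutants. Treat the four lethal calls as unresolved until then, especially where FBA predicts growth.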